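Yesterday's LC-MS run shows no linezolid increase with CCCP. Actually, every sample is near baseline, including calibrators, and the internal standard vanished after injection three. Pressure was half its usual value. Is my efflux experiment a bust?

No, this run tells you nothing about efflux yet. Calibrators and internal standard failed too, so the problem is analytical, and half the usual pressure points to a leak or a pump that isn't delivering. Keep your remaining extracts frozen and don't inject more until it's fixed.

Check the pressure trace around injection three first. A sudden drop suggests a fitting let go, while ripple or a ragged decline suggests air. Then work through these:

1. Look for a leak. With flow on, touch a tissue to the fittings at the pump, injector and column inlet, and check that the purge valve is closed. Stop the flow and remake any wet connection.
2. Check for air or a sticking check valve. Confirm that both bottles have solvent and the inlets are submerged, then purge each channel. Measure the delivered flow by timed collection. A failed organic channel could leave linezolid and the internal standard sitting on the column. If priming doesn't restore flow, clean or replace the check valve.
3. Confirm the method, flow rate, solvents and column, especially if pressure was low from the first injection.

Once pressure is normal, wash the column with high organic, re-equilibrate, and run blanks followed by five or six injections of a mid-range calibrator. You want the usual retention time and steady areas. If there's still no signal, infuse linezolid directly. A good response points to the injector or divert valve, while none points to the source or MS settings and is worth a call to whoever maintains it.

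Then rerun the whole batch with fresh calibrators and interspersed QCs. Linezolid is reasonably stable, so extracts kept cold should be usable, though pierced vials can evaporate and need new caps now. Internal standard added before the run should correct for modest losses. You only need to repeat the cell experiment if there's no usable extract left.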